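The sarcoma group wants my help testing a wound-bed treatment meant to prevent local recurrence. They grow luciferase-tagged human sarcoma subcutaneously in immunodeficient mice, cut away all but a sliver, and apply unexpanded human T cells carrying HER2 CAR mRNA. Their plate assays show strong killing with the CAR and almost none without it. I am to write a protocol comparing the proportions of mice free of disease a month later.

I will make early tumor burden the primary endpoint, imaging just after excision and every second day through day 8, and comparing the change in log light output with same-donor mock cells. Disease-free status will be secondary.

My reason is that unexpanded T cells placed on a small subcutaneous remnant can eradicate it over several weeks without any CAR. With glioblastoma, one should plan for that in roughly 80–100% of mice, which leaves a one-month comparison little to detect. That figure has slender support and may not hold for sarcoma.

I will check by piloting each donor, recording when CAR expression fades and whether and when mock-treated tumors shrink. This also tests whether the early window suits unexpanded cells. If background clearance is high, I will suggest about five days of expansion.

Before the main experiment, I will fix the window and a residual-signal cutoff. Each group needs about 16(σ/Δ)² + 1 animals, with σ the standard deviation of the log change and Δ the effect sought. I will add saline and irrelevant-CAR groups, and require early separation from both cellular controls.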